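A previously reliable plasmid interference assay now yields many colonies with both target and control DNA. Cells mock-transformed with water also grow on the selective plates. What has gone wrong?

Most likely the plates aren't selecting, because the antibiotic is missing, degraded or wrong. Otherwise, your competent cells are contaminated or already resistant.

Streak those cells and a known sensitive strain on both suspect and freshly made plates. If the sensitive strain grows only on the suspect batch, repour with new antibiotic stock, added at about 50 °C. If only your competent cells grow on fresh plates, remake them from the freezer stock with fresh buffers, checking sensitivity first.

If neither grows on either batch, plate the water and recovery medium alone, since SOC is easily contaminated. Replace both, along with any reused cuvettes, which can carry over plasmid.

Discard this run's counts and repeat once the mock is blank.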